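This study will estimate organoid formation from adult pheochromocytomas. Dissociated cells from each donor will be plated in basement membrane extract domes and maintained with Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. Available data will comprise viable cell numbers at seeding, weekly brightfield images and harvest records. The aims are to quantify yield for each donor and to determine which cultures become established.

The dome boundary does not confine these cells. Organoids can arise beyond it from approximately day 14, whereas an internal network contracts into a dense cluster by approximately day 28. Dome-restricted analysis could therefore misclassify productive wells as negative and clusters as organoids.

The unit of observation will be the whole well, tiled at 4× across the floor and dome depth at baseline and weekly. Objects will be classified against the original dome outline as outside organoids, inside organoid-like structures or dense clusters, using one size threshold throughout. Yield will equal organoids divided by viable cells plated, reported by location and day. Dense clusters and baseline aggregates will be excluded.

To limit losses, medium will be removed manually from clear areas and inspected. Harvests will include medium and floor rinses, with clusters kept separate and recovery checked by rescanning. Cultures will not be classed as failed before nine weeks, and identity will be assessed by staining against the source tumour.

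Because supporting evidence is sparse, growth location will be verified for each donor.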